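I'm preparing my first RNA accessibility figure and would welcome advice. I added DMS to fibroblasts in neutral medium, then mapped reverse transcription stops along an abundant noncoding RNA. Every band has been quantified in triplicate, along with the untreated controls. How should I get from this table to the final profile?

Most people would start by keeping only A and C, but reproducible U stops above background may mark pseudouridines. Plot G and U separately, excluding them only from folding restraints.

Before blaming structure for a reactive U, treat denatured, DMS-free RNA with the carbodiimide CMCT, then remove ordinary G and U adducts at pH 10.4 for four hours at 37 °C. Reverse transcription stops that survive, and are missing without CMCT, support pseudouridine. Findings on this DMS link are limited and inconsistent, so your own check should decide the labels.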